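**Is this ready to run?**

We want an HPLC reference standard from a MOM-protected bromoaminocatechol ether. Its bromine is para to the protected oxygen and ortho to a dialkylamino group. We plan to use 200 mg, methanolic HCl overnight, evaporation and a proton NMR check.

**Best answer**

Not yet. You're trusting a reagent to touch only one of several reactive sites, and side reactions can yield products that pass routine checks. Maleimide dye does this when left with a protein whose cysteine is blocked: it labels amines, and the wrong probe still works.

Your other site is the brominated carbon. Altered material could escape notice by NMR, leaving your standard weaker than its label says.

On this very electron-rich ring, HCl can remove bromine or replace it with chlorine, probably because acid makes bromination reversible. Use HBr instead. Slowly add 4 equivalents of acetyl bromide in dry methanol at −60 °C, stir for 30 minutes, then leave for 12 hours at room temperature. Evaporate to the hydrobromide, check it by LC-MS, and establish its salt stoichiometry before weighing out standards.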